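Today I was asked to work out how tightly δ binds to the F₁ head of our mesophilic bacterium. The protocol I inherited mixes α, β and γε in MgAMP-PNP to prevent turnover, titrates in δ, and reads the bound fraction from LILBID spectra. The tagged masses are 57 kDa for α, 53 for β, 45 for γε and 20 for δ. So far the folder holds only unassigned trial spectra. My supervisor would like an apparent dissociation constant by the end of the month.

The largest complex in a reconstitution spectrum can depend on which nucleotide was supplied. AMP-PNP may give only α₂β₂γε where ADP or ATPγS gives the whole ring, apparently because the third pair is unusually sensitive to the nucleotide site. Since δ seems to bind only complete rings, I could get a flat titration and report weak affinity when its partner was simply missing. I need to establish the ring first.

I will begin with parallel samples containing ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Each gets α, β and γε at 3:3:1, 2 mM MgCl₂ and, where present, 2 mM nucleotide, followed by an hour at 4 °C.

Next I need peak positions. M(n) = 45 + 110n gives 155, 265 and 375 kDa, and δ takes the last to 395. I will mark charges one through five, plus the ε-free forms, taking care not to confuse ε loss with absence of δ.

I must leave magnesium and nucleotide in the ammonium acetate and desorb gently. Diluting them would give me prettier peaks at the cost of the complexes.

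Then I will write down the top rung for each sample. If AMP-PNP ends at 265, that means something only when ATP shows 375 without any change of settings. I will follow up by size exclusion and a single δ addition, since the spectrum cannot separate an unclosed ring from a fragile one. Experience elsewhere is mixed, so I have to check this instead of assuming it.

I will titrate only in a condition with verified rings, probably ADP, and calculate occupancy as I(395)/[I(375) + I(395)], where I is peak intensity. Partial complexes stay out of the denominator.

Finally, I will compare ATPase activity with cell-assembled enzyme. Mine could be roughly a hundred times lower or worse, so I will label the constant as applying to reconstituted material in that nucleotide.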